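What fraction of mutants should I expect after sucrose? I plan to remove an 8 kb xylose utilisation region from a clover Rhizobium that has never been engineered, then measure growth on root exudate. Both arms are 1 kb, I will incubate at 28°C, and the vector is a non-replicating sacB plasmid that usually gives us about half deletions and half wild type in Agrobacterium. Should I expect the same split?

Best answer: People will warn you that unequal arms skew the ratio, but yours are the same length. Notice instead that your figure describes the second stage of a process, among cells that have passed the first. A proportion of that sort says nothing about whether any cells will get that far in a different organism.

The even split comes from integrated plasmids looping out through either arm. With true integrants and a healthy mutant, you may well see it. Without them, any sucrose survivors will be wild type, and you might mistake that for evidence that the deletion is lethal.

Even between Agrobacterium strains, suicide exchange can go from dependable to giving no crossovers. The difference is unexplained, and picking more colonies or killing more stringently won't overcome it. I can't say whether your Rhizobium behaves like that, but junction PCR before the sucrose step will tell you.

If you find no integrants, let the donor replicate, which should provide many more generations for recombination. The evidence is thin and comes from Agrobacterium, so check pVS1 maintenance, spectinomycin sensitivity and sacB killing in your host. Between the arms, put spectinomycin resistance and sfGFP inside direct FRT repeats. Put sacB and eforRed on the backbone, because resistance alone no longer shows that anything has recombined. Grow about eight transformants separately overnight in antibiotic-free broth, then plate on a suitable minimal medium with spectinomycin and 10% sucrose. Expect some red survivors, which retain the backbone. Restreak the purely green ones, confirm them with primers outside both arms, and use Flp to reduce the cassette to one FRT scar.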